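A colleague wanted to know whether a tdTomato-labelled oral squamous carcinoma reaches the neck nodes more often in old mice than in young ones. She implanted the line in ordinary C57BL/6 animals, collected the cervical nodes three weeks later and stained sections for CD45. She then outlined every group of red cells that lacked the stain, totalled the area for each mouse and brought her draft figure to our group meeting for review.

Our review asked for rescoring. In immunocompetent mice, follicular dendritic cells collect tumour-derived tdTomato even in metastasis-free nodes. Being CD45-negative, they pass her filter and could distort the age comparison. She should stain for CD21/35 and IgD, remove signal following CD21/35-bright networks within follicles, and blindly count the remaining intact, nucleated, reporter-filled cells. She should also collect at matched primary size, because a fixed date mixes growth with spread. The evidence comes from one mammary model, so she should measure the removed area to gauge the effect in oral tumours.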